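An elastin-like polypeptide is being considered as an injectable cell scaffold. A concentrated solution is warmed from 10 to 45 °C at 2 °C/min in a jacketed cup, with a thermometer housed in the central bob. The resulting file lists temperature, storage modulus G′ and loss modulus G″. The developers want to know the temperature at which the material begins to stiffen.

Most people would read off the G′ upturn and subtract a little for the sample's slow warming. Following the heat shows why that could enlarge the error.

Let the jacket temperature be J = J₀ + rt, where r is the heating rate. A body with lag time τ approximately obeys dT/dt = (J − T)/τ. Once the ramp is steady, dT/dt = r, giving T = J − rτ. Writing this for both sensor and liquid and subtracting gives

reading − liquid temperature ≈ r(τliquid − τsensor).

If heat reaches the sensor through the liquid, this difference can be negative. An extra delay of 45 seconds would put this reading 1.5 °C low.

Because the error shrinks with r, measure fresh portions at several rates from 2 down to 0.2 °C/min and keep the range where the onset levels off. This mechanism is unproven and observations conflict, so test it with a thermocouple in the solution.

Even the settled onset may precede gelation and clouding. Establish gelation separately, where G″/G′ is independent of frequency at constant temperature.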